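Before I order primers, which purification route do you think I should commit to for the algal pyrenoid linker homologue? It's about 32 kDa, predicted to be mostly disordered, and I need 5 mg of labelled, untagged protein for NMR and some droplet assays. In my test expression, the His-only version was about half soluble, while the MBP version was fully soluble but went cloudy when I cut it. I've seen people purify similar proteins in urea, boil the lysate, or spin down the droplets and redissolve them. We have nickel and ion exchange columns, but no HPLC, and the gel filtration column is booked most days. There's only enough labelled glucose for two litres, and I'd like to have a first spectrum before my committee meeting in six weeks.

I'd commit to an N-terminal His tag with a TEV site, purified in urea. That recovers the insoluble half, limits proteolysis and needs no gel filtration. A disordered protein has little to refold, and the clouding suggests MBP only postpones the problem. Add a stop codon, and a tryptophan for quantification if it lacks aromatics.

Lyse in 8 M urea, 500 mM NaCl and 20 mM Tris, pH 8, bind to nickel, and elute with 300 mM imidazole. Dialyse into 1 M urea and 300 mM NaCl with reducing agent, cleave overnight with 1:20 His-TEV by mass, and pass back over nickel. Polish by ion exchange in urea at low salt, using cation exchange if it's basic like EPYC1. Keep urea fresh and unheated to avoid carbamylation, and dialyse it out afterwards.

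Boiling is a useful fallback if a test aliquot stays soluble after 10 minutes at 95 °C. Droplet spinning is worthwhile only if the cloudiness redissolves completely. Test both high salt and 50 to 750 mM pH-adjusted arginine, since some condensates resist salt but dissolve in arginine. Do this within an hour of clouding, as older droplets dissolve less readily, then spin and check recovery on a gel. Arginine can interfere with your columns, NMR and droplet assays, and removing it may bring the cloudiness back.

Clone by week two, rehearse in unlabelled M9 in week three, then label one litre, keeping the other in reserve. Your first HSQC needs only nitrogen-15, so use ordinary glucose and save the labelled stock for assignments. Try 50 to 100 µM protein near pH 6, checking beforehand which salt concentration keeps it clear.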